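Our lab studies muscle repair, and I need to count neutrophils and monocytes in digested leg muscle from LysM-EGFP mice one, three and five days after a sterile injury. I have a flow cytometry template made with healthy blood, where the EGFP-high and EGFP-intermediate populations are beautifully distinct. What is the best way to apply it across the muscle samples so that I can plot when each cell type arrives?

Best answer: Validate it in injured muscle on each of those days before using it. The reporter reads out lysozyme promoter activity, which can vary as cells mature or become activated. In established Listeria infection of the spleen, for example, neutrophil and monocyte histograms are expected to overlap almost entirely. That rests on little evidence and does not tell us what muscle will do, but healthy blood cannot tell us either.

Acquire resting controls and injured muscle at the same settings. Leaving EGFP aside, divide CD11b-positive cells into Ly6G-positive, Ly6C-intermediate neutrophils and Ly6G-negative, Ly6C-high monocytes. Calculate the ratio of their EGFP medians for each animal. Then give both histograms the same bins, normalize each to a total of one and sum the lower value in each bin. With equally abundant populations, even the best cutoff mislabels a fraction equal to half that sum.

Wherever the populations stay apart, you can set a brightness gate between them. Wherever they merge, plot antibody-defined counts, and describe any EGFP-only counts as myelomonocytic cells.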